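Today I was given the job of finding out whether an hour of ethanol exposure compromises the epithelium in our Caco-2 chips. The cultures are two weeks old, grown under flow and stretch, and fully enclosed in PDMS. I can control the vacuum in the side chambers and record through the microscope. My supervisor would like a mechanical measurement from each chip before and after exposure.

Stretch amplitude will mostly tell me about PDMS. These soft cells can, however, make recoil take about half as long again, so I'll time that. I'll release abruptly from a steady 10% stretch, film five seconds at twenty frames per second and fit strain after any jump to ε_rest + A·exp(−t/τ_c). Afterward, I'll trypsinize and repeat with the pneumatics untouched. A retardation time τ_c sliding toward that bare value suggests lost integrity. Since other labs' findings conflict, I'll check that untreated chips stay reliably slower than stripped ones.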